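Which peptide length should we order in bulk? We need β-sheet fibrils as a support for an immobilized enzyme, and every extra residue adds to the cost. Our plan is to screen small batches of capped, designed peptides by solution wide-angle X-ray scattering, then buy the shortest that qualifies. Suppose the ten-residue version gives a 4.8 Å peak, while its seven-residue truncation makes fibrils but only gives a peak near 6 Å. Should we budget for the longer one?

Run infrared on the seven-residue fibrils before paying for the longer peptide. A missing 4.8 Å reflection does not establish that the sheets are gone. Short, capped semenogelin I fragments are known to form β-sheet fibrils with just the pattern you describe. Your designs may behave differently, but screening by that reflection alone risks buying three unnecessary residues.

Get the test batch into its chloride form, as trifluoroacetate interferes with the amide I region. Grow the fibrils in one D₂O preparation and use portions for infrared and scattering on the same day, so that concentration, acidity, counterion and age all match. Check that you are measuring aggregates rather than the clear liquid above them.

The signal you want is a strong, narrow band around 1620 cm⁻¹, although less extended sheets may appear at 1630–1635 cm⁻¹. Extra signal at 1640–1660 cm⁻¹ does not disqualify the sample. You do not need to identify the 6 Å peak to make this purchase.

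Order the shortest peptide that gives both fibrils and the β-sheet band.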